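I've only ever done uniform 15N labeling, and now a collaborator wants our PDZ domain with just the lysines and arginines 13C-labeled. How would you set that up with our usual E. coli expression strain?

Use your usual strain, assuming it's BL21(DE3) or similar, and add the two labeled amino acids to M9 shortly before induction. You shouldn't need an auxotroph, because lysine and arginine supplied in excess suppress their own synthesis and their carbons scramble little.

Grow at 37 °C with 4 g/L unlabeled glucose and 1 g/L ammonium chloride, using an M9 starter. At an OD600 of about 0.7, add 200 mg/L each of 13C6 L-lysine and 13C6 L-arginine from filter-sterilized stocks, allowing for the hydrochloride in the weights. Wait 30 to 60 minutes, induce with your usual IPTG, and harvest after three to four hours. If the domain needs overnight expression at 18 to 20 °C, use that, but check that labeling holds up.

Try 50 mL first and compare its intact mass with unlabeled protein. Expect 6 Da per lysine or arginine, and aim for about 90% incorporation. If it's low, add a second dose during induction or shorten expression, keeping an auxotroph as the fallback. To save arginine, 100 to 120 mg/L may do for a short induction, but below about 80 mg/L the cells' own synthesis can sharply dilute the label. That threshold may not hold in every setup, so test any reduction the same way.

Before ordering, ask whether your collaborator also needs 15N. For amide-detected experiments on those residues, buy the 13C/15N amino acids, and add 15N ammonium chloride if they want the whole backbone visible. Lysine and arginine carbon spectra are crowded, so two separately labeled samples may make assignment easier.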